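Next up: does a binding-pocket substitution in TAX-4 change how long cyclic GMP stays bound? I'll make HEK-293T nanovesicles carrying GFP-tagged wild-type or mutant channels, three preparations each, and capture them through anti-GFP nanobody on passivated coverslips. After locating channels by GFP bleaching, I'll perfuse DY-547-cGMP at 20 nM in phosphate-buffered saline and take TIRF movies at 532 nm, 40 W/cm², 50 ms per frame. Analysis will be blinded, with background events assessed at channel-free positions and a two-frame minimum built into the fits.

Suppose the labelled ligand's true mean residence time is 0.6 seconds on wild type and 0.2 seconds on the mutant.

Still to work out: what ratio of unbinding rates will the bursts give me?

The true unbinding rates are 1/0.6 and 1/0.2 seconds, or 1.67 per second for wild type and 5.0 per second for the mutant. A burst can also end through photobleaching, which adds the same rate to both and pulls their ratio towards one. Reducing the ratio from three to two would require bleaching at 1.67 per second, meaning that a dye survives only 0.6 seconds on average.

At 40 W/cm² and 532 nm, a Cy3-like dye such as DY-547 absorbs roughly 40,000 photons per second. Assuming a rough bleaching probability of one to ten per million excitations in aerated buffer, it should survive about 2.5 to 25 seconds. That adds only 0.04 to 0.4 per second, giving ratios between about 2.95 and 2.6. Each ligand also arrives essentially fresh from solution, so bleaching does not accumulate over the movie.

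Missed short events are the other concern, since the mutant's mean dwell spans only four frames. About 40% of its events last less than 100 ms, against 15% for wild type, so simple averages of detected bursts would be biased. However, an exponential distribution keeps its decay constant when truncated, and the fits already include the two-frame minimum.

The bursts should therefore give a mutant-to-wild-type unbinding ratio close to three, most likely around 2.8 to 2.9, with fitted rates of roughly 1.8 and 5.1 per second. Bleaching should compress the difference slightly without changing the conclusion.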